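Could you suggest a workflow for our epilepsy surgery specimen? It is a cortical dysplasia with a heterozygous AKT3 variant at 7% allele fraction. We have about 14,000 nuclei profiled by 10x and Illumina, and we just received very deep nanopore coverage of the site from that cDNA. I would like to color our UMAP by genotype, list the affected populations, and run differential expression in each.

Most people would begin by keeping every well-supported molecule with a recognized barcode and calling its consensus. That can paint implausibly much of a UMAP mutant, since depth does not prove a molecule was ever in that nucleus. I would proceed as follows.

1. Extract the AKT3 barcode and UMI pairs for retained nuclei from your Illumina alignments.
2. Keep barcode-matched long reads as a permissive set, and those matching a complete pair as a strict set. This is the essential step.
3. Genotype both separately, feeding quality-weighted UMI consensuses into a Bayesian caller.
4. Expect about 2 × 0.07 × mean(1 − 0.5^n) of genotyped nuclei to be mutant, with n being UMIs per nucleus. Raise read and UMI cutoffs if you get severalfold more.
5. Color the UMAP and list affected populations from strict calls, marking sparse clusters as undetermined.
6. Run differential expression with permissive calls in those populations only, and see whether strict calls agree in direction.

Should microglia remain mutant in the strict set, test their DNA before dropping them. Laboratories differ on whether they can be carriers.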